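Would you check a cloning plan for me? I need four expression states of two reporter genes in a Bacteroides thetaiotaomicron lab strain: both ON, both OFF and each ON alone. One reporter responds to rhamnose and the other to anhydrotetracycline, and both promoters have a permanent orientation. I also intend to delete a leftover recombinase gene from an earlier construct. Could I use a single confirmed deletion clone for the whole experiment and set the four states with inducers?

Yes, one clone will do. Recombinase deletion limits your choices when that enzyme sets expression by flipping promoters. In Bacteroides fragilis YCH46, removing BF2766 freezes two such promoters and can leave only one combination, so a full set calls for typing independent lineages, then adding and curing a recombinase plasmid for any gaps. Your promoters never invert, and their state depends on the medium, so the deletion has no switch to freeze. Make the usual knockout, split the culture four ways, and add neither inducer, each alone or both.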